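Dear student,

How can replicates agree and still mislead? Microbiologists estimate dipicolinic acid in spores by boiling them and reading the liquid's ultraviolet absorbance. Mutants with almost none can read high, because unidentified material absorbs at the same wavelength, and repeated readings faithfully reproduce the error. Replication never tells you whose signal an instrument is collecting. That brings me to your plan.

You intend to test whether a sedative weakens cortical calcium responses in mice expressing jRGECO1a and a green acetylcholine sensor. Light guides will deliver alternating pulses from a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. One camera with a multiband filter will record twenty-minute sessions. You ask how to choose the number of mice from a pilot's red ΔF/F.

Your camera, like the spectrophotometer, adds up whatever falls in its range. The red indicator corresponds to the spore acid, and any green fluorescence during the 565-nm pulse to the unidentified absorber. It would raise the baseline and dilute red ΔF/F, while adding fluctuations that the sedative might also change. You could size the whole experiment around a distorted effect, and more mice would preserve the distortion.

There is a known route for this. Your type of 565-nm LED has a second peak near 425 nm, which can slip through a 560/14 filter and excite the green sensor. The spores need a more specific assay, but you can simply remove the offending light.

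Before the pilot, fit a 450-nm longpass in that LED's path. Image a green-only specimen with and without it, since the leak's size must be measured locally. A fall greater than the filter's ordinary transmission loss reveals it. Then run the pilot with the longpass in place, and calculate your numbers from those recordings.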